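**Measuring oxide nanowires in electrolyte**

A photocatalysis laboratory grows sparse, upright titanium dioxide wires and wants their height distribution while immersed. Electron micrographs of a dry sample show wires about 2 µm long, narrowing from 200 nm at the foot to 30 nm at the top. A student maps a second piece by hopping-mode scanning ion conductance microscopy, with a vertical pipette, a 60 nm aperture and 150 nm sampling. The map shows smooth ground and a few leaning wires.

A surface appears in an ion conductance image only if it obstructs enough current to stop the approach. Leaning wires present their sides to the aperture and do so readily. Beside an upright wire, the current may stay above the setpoint until the pipette nears the support. The wire's entire height is then lost, and correcting for tip broadening cannot restore it.

Begin by assessing this risk. For height H, the wall departs from vertical by arctan[(base width − tip width)/(2H)], here about 2.4°. An angle of a few degrees predicts an almost featureless map when the apex is no wider than the aperture and much smaller than the sampling interval. Denser sampling improves only the chance of landing on an apex.

The remedy is to incline the pipette, together with its direction of travel, toward the wall's normal. At an elevation of θ = 30° above the support, geometry suggests that an isolated wire requires a retraction greater than H/sin θ, or 4 µm. It also conceals a strip of length H/tan θ, or roughly 3.5 µm. Rotating the specimen exposes the far side.

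Inclined scans initially display wires as steps. Before reading dimensions, correct the slope and transform the data into the support's coordinates. If w runs back up the pipette and u is its upward perpendicular, height equals w sin θ + u cos θ.

Finally, confirm spacing and form by electron microscopy, and determine noise from a calibration grid at the same elevation. It may be around twice the vertical value.

Broad tops and gentle slopes need none of this treatment, but the boundary between detectable and undetectable walls is poorly documented, and lateral contact has not been ruled out. Try the intended aperture, setpoint and sampling interval on a known array, then examine it for breakage.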